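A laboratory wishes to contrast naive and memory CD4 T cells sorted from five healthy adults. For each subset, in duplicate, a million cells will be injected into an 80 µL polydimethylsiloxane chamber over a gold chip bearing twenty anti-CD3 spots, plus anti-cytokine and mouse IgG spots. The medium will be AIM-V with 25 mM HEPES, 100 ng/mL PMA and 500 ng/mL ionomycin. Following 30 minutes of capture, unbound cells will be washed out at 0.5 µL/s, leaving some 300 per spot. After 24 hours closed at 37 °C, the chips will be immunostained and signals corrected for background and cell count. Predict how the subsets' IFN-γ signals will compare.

I'm thinking first about what each subset can do within a day. PMA and ionomycin bypass the receptor and activate both, but memory cells include Th1 cells with an accessible IFN-γ locus, whereas naive cells generally need days of differentiation. That should give a severalfold difference, possibly tenfold or more.

Could the chamber distort it? I can't assume that stress cancels, because activated memory cells may die more readily than naive cells. But after washing there are only about 6,000 cells in 80 µL, or 75,000 per mL, far below ordinary culture density. Nutrients are ample, HEPES buffers the medium and polydimethylsiloxane passes oxygen. The crowded stage lasts only 30 minutes, and attachment to anti-CD3 is a routine way to stimulate T cells. To erase the difference, most memory producers would have to fail within the first few hours, before releasing much cytokine. That seems unlikely, provided the chamber doesn't dry out. Later deaths would leave the captured IFN-γ in place.

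I also wonder whether the corrections treat both subsets equally. Unequal detachment could bias an endpoint cell count, but probably by tens of percent. Dividing by cell number also assumes a linear signal, and the memory chips could approach saturation while the naive chips do not. That would shrink the ratio without reversing it. Cytokine from the million cells originally loaded escapes this correction too, but little is secreted in the first 30 minutes, so it should add little beside a day's output.

I predict clearly higher IFN-γ signals from memory cells, most likely in all five donors, with naive cells at or slightly above the IgG background. The size of the gap will vary with each donor's Th1 fraction. I would trust the direction more than the exact fold difference, especially if the naive signal is barely detectable.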